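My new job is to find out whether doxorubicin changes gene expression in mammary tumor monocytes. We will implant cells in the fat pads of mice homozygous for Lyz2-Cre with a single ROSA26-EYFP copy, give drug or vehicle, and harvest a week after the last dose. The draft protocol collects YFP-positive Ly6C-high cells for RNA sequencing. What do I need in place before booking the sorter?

I should pick out monocytes by their surface markers and record YFP as a separate property of those cells. There is an orthotopic mammary model in which this reporter combination marks only around half of the tumor's monocytes and macrophages, although alveolar macrophages are almost uniformly positive. Neutrophils there fare worse: in animals that also have a stabilized β-catenin allele, about one in five is labeled in the tumor, a lower proportion than in lung. If our mice behave similarly, the draft gate would discard half the cells I want to describe. Other labs don't all see the same thing, so I need our own numbers.

First, I'll take tumors from about three reporter mice at the real harvest time. We have just one genotype, but I'll do this for both drug and vehicle, since those are the groups I'm comparing.

Second, I'll put lung through the same digestion and staining. Its alveolar macrophages will show whether I can detect YFP after our processing.

Third, I'll include a tumor-bearing mouse without Cre. Background fluorescence depends on cell type and tissue, so every population in each organ gets its own cutoff from that animal.

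Fourth, I'll gate live CD45+CD11b+Ly6G-negative Ly6C-high cells without looking at YFP, then divide the number above the cutoff by the total in the gate. Multiplying that fraction by the monocytes I can recover per tumor gives the yield to expect from the draft protocol.

I won't describe the dark cells as unrecombined, because fluorescence alone can't establish that. If we later add a floxed gene and labeling is poor, I'll measure its recombined fraction by quantitative PCR before calling sorted cells mutant.

If monocytes label well in both arms, I'll keep the protocol and size the cohort from the measured yields. If either arm labels poorly, I'll first try sorting both on antibodies alone.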